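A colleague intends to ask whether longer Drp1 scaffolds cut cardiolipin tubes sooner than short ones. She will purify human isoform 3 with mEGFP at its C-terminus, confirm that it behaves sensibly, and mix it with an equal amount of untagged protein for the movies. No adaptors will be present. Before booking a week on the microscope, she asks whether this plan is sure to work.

The plan is sound, and that mixture is a working option, but success with her batch isn't guaranteed.

GFP impairs purified Drp1 at either terminus, and a fusion can lose more than half of its basal and lipid-stimulated GTPase activity. The C-terminal version can keep binding and partial stimulation, though it may be poorly soluble. Laboratories get different results, including on which end is better, and the disagreement remains unexplained. She is right to stay away from Alexa 488 maleimide on native cysteines, which leaves essentially no lipid stimulation.

What matters most is that she confirms the fusion's behavior before mixing it, because untagged protein could conceal a failure.

1. Spin out aggregates and measure the concentration that remains.
2. Incubate 1 µM fusion with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Do this with and without 100 µM lipid, supplied as 100 nm liposomes of 25:75 cardiolipin:DOPC. Read phosphate with malachite green, and run wild type in parallel.
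3. Give the fusion ten minutes by itself on tubes containing 25 mol% cardiolipin, wash, and look for retained fluorescence. She needs both binding and stimulation, since bound protein can be inactive.
4. Combine 0.5 µM fusion with 0.5 µM untagged Drp1 at 25 °C. Build scaffolds with GMP-PNP, then start severing with 1 mM GTP.
5. Compare cutting with that by wholly untagged Drp1 on tubes of the same radius.

Should the fusion fail, she can put N-terminal mEGFP through the same tests. She should do the bench work first, and book the week as soon as one probe passes both.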